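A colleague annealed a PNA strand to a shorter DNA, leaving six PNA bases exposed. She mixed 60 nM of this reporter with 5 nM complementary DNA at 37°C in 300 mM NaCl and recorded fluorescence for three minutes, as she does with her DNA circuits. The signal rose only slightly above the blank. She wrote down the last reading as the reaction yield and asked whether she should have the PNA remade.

Traces of DNA displacing DNA from PNA rise at least roughly ten times more slowly than all-DNA experience suggests. Her last reading is therefore probably an early point on the curve, and it says little about yield or synthesis quality.

She borrowed a design that relies on rates saturating near 10⁶ M⁻¹s⁻¹ at six exposed bases. PNA shows no such plateau under her conditions. Each added base gives up to about twofold, and ten bases bring the rate only towards 10⁵ M⁻¹s⁻¹.

She should expose ten bases, which a shorter DNA partner can achieve if the remaining duplex stays stable. Using t90 ≈ 2.3/(kR), with R = 60 nM, she should then expect 90% signal in 6 minutes at best, and allow 21 minutes for k = 3 × 10⁴ M⁻¹s⁻¹.

Because those estimates come from few sequences, she should record for at least an hour, establish the endpoint independently, and fit F(t) = F₀ + A[1 − exp(−k_obs·t)]. Her own rate constant is k_obs/R, and doubling R should double k_obs.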